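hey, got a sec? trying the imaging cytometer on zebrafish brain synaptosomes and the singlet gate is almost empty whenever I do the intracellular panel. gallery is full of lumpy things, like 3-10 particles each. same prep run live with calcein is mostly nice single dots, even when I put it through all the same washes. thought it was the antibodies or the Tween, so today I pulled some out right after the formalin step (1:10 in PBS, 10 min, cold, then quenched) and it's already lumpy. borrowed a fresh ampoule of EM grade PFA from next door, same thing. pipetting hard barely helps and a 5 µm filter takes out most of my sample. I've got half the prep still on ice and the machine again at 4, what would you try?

It's most likely the formaldehyde itself. It clumps suspended synaptosomes even when brief and cold, probably because its reactions can't be fully quenched and particles keep crosslinking. I'd try borrowing some EGS, ethylene glycol bis(succinimidyl succinate), an amine crosslinker that glycine stops permanently.

Make a fresh 100 mM stock in dry DMSO (45.6 mg/mL). Resuspend the live material completely in cold PBS (no Tris or BSA, which consume EGS) and pass it once through a 27 gauge needle. Add EGS to 2 to 2.5 mM for 10 minutes, then quench with 50 mM glycine, pH 7.0, for 30 minutes cold before any spin.

Test a small aliquot first, since zebrafish material and your antibodies need checking with EGS. Load it with calcein and compare with live material on a fluorescence microscope before and after one spin. If lumps appear only after spinning, add 0.5% BSA after quenching and use fewer, gentler spins. Replace the last wash with a dilution if background allows. Even single dots can hide aggregates, so before trusting colocalization, mix separately dyed aliquots before processing and count double positives.

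If you can't get EGS in time, try diluting 10 to 20 times more than usual and dripping into an equal volume of 2% PFA while swirling, though it may still clump.

If everything clumps, try fixing and staining them already attached to a polylysine coverslip for confocal, and use the 4 o'clock slot for live surface markers. Keep a little unfixed for that, and skip rescuing the existing lumps, since crosslinks won't pipette apart.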